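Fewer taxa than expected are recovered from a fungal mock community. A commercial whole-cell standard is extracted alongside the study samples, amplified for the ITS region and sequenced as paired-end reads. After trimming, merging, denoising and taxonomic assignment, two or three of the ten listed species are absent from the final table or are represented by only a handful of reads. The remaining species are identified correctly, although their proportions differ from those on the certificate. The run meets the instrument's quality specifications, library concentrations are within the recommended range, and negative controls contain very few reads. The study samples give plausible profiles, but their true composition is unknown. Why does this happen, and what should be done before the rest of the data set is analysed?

The likeliest cause is ITS length variation, which makes pipelines discard certain species. Search the raw reads for each missing species, then follow it through each step.

1. If reads disappear during filtering or merging, long amplicons may not overlap and short ones may read through. Remove primers from both ends, avoid fixed-length truncation, or use forward reads alone.
2. If sequences survive but are misnamed, check synonyms and use a current UNITE release.
3. If raw reads are scarce, suspect poor lysis or PCR bias. Amplify the matching DNA standard. Recovery there points to lysis, so strengthen bead beating. Continued failure suggests primer mismatch or length bias, so try other primers.

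Reprocess all samples with the corrected settings, and report any remaining blind spots. Skewed proportions are expected because rDNA copy number varies.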